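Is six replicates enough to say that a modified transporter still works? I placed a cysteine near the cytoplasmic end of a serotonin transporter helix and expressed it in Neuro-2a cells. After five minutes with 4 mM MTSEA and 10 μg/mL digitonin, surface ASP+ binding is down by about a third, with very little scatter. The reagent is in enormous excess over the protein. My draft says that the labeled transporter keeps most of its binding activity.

The usual reasoning is that excess reagent and consistent replicates mean the reaction finished, but neither shows that the reagent got inside. A fixed, inadequate detergent dose can leave the same share of transporters unlabeled every time. This happens even with millimolar MTSEA, although it is described as membrane permeant.

Spend your next plate on digitonin instead of more replicates. Try 0, 10, 20, 25, 30 and 40 μg/mL, with a five-minute MTSEA series between 1 μM and 5 mM at each. After washing, measure fluoxetine-sensitive fluorescence at the plasma membrane, ignoring the cell interior. Calculate inhibition as one minus the ratio of treated binding to reagent-free binding at the same digitonin concentration.

If inhibition grows with detergent, access was limiting your original measurement, and your one third could become a complete loss. Settle on the lowest dose that achieves the full effect while the reagent-free cells still bind well, and check the parent construct there. Keep your draft's claim only if substantial binding persists after further detergent and further MTSEA have both stopped making a difference.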